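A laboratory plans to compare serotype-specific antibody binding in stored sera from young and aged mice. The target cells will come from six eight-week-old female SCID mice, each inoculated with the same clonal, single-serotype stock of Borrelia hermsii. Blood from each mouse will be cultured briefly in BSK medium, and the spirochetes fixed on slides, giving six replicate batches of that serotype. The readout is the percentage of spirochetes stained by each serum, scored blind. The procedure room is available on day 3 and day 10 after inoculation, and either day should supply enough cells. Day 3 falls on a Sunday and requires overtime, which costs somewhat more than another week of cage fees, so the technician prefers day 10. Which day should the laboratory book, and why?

The percentage stained depends both on the antibodies in a serum and on which surface protein each spirochete carries. An unstained cell could mean that the serum binds poorly, or that the cell no longer belongs to our serotype. Since yield is adequate on both days, we need to know whether waiting could change the targets.

SCID mice lack functional B and T cells, so we need not worry about host antibody coating the bacteria, or clearing the original serotype and producing a relapse. That makes day 10 look safe. However, B. hermsii switches its variable major protein spontaneously, by gene conversion. Antibody only selects among the variants, and in a SCID mouse they still arise and can persist.

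Would there be enough to matter? If we take typical values of one switch per 1,000 to 10,000 cells per generation and four generations a day, the extra week adds roughly 0.3 to 3% variants. That alone is modest, but serotypes can differ in how well they grow in blood, and 28 more generations give a fitter variant room to expand. We cannot say that this will happen, but a substantially mixed population is a greater risk on day 10.

Nothing downstream would remove that risk. Brief culture does not restore the original serotype, and blind scoring cannot distinguish a switched cell from an unrecognized one. Six mice might reveal scatter, but all could drift in the same direction. Using the same batches for both age groups helps, yet mixed targets could still compress a real difference, or let a difference in cross-reactivity pass for one in serotype-specific binding.

Against that, day 10 saves us only the small gap between overtime and cage fees. We can be fairly confident that the earlier harvest is the better choice, so we should book day 3 and pay for the Sunday.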